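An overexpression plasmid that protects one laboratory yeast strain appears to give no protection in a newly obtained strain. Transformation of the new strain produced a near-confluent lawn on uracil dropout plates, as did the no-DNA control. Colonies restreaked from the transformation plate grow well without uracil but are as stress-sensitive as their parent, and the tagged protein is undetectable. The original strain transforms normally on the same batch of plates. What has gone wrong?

The new strain is almost certainly already Ura+, so the plates selected nothing. The lawn on the no-DNA control shows that it grows without the plasmid, and the normal result with the original strain clears the plates. Any real transformants were vastly outnumbered, so you restreaked untransformed cells, which explains both the missing protein and the unchanged sensitivity. Protection has not yet been tested in this strain.

There are three likely explanations:

- The strain has a functional native URA3, as most wild and industrial strains and some laboratory strains do. Check its genotype with the supplier.
- It carries URA3 from an earlier construction, either integrated or on a resident plasmid. Look beyond the ura3 entry in the genotype for a marked deletion or reporter.
- The stock is mislabeled or mixed with a Ura+ yeast. If it is supposed to be Ura-, purify it or request a fresh culture.

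To check, streak the untransformed stock on YPD and patch about ten colonies onto uracil dropout, with the original strain as a negative control. Mixed results indicate a mixed stock, and a verified Ura- colony may be all you need. If they all grow, change the selection.

I'd move the expression cassette into a vector carrying natMX, hphMX or kanMX. Typical concentrations in YPD are 100 µg/mL nourseothricin, 200 to 300 µg/mL hygromycin B or 200 µg/mL G418, respectively. Allow three to four hours of recovery in YPD before plating. In synthetic medium, replace ammonium sulfate with 1 g/L monosodium glutamate so that selection stays effective.

If you need to use many URA3 plasmids, delete URA3 instead, removing every copy in a diploid. A dispensable resident plasmid can be lost by nonselective growth followed by plating on 1 g/L 5-FOA with uracil.

Repeat the stress assay once the no-DNA plate is clean and the tagged protein is detectable, comparing three independent transformants with the matching empty vector in both strains.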